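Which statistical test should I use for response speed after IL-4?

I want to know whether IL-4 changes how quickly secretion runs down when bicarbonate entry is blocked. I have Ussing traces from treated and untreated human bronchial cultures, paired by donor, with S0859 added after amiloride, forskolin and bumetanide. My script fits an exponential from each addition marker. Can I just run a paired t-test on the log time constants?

Best answer: Fix the fits first. S0859 briefly raises current even with CFTR blocked. CaCCinh-A01 inhibits that bump, tentatively implicating calcium-activated chloride channels. IL-4 boosts their currents roughly tenfold, so a larger bump could masquerade as slower inhibition.

Time the bump in CFTR-blocked inserts for each condition, then refit after it ends. You could also use CaCCinh-A01, having confirmed that it abolishes the bump and preserves CFTR current. Subtract blocked traces only if they return to baseline, because some preparations show real inhibition without CFTR. Then compare time constants.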